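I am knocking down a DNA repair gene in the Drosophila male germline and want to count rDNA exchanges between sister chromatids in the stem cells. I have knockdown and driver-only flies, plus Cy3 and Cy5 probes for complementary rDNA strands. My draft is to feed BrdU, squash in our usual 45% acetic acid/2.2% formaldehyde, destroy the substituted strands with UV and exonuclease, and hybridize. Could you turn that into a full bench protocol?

The 45% acetic acid in your draft is what needs attention. Your assay, CO-FISH, depends on probes finding single-stranded DNA only where the BrdU strand has been digested. That much acid can produce signal without BrdU within minutes, probably by introducing breaks that open either strand to exonuclease III. Signal on the wrong sister could create or mask exchanges in both genotypes.

**Replace it with 13% acetic acid/4% formaldehyde**, made from 620 µL water, 130 µL glacial acetic acid and 250 µL 16% formaldehyde. Include 1 mM EDTA in your solutions, except for the exonuclease reaction and the rinse before it.

1. Feed BrdU for 16–18 hours to label one S phase in stem cells that cycle roughly every 12 hours. Keep some flies of each genotype off BrdU and process them in parallel.
2. Dissect the testes and swell them for 5–10 minutes in 0.5% sodium citrate.
3. Give them 4–5 minutes in the low-acid fixative.
4. Squash, freeze in liquid nitrogen and lift off the coverslip. Dehydrate in ethanol and dry.
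5. Rehydrate and apply RNase A for 15 minutes at 37°C. Postfix in 4% formaldehyde/PBS, then dehydrate and dry again.
6. Stain for 15 minutes with 0.5 µg/mL Hoechst 33258, and deliver 5,400 J/m² at 365 nm.
7. Rinse, then digest with 3 U/µL exonuclease III at 37°C for 15 minutes.
8. Wash, leave in 50% formamide/2× SSC for 10 minutes at room temperature, and dehydrate in cold ethanol.
9. Denature the probes alone, chill them, and hybridize at 37°C for 16 hours.

Examine the unlabeled slides first, expecting essentially no signal. The 13% figure reflects experience and is not a proven optimum, so if you see signal, test weaker acid until it disappears and spreads are still scorable. In labeled chromosomes without exchange, Cy3 and Cy5 should occupy opposite sisters.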